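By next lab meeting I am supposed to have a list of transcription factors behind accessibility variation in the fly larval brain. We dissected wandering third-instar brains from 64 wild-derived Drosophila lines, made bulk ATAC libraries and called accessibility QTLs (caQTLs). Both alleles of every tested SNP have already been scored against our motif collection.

What was actually in those tubes? There were neuroblasts, maturing neurons and glia, each using different regulators. A single brain-wide comparison would water down a glial motif with all the neuronal caQTLs.

I will borrow single-cell ATAC data from third-instar brains, whatever the genotype. Since neurons mature along a continuum, topic modeling suits the task. I will threshold the topics into region sets, confirm where they are open, remove batch topics and give universally open regions their own sets.

The rule I must not break is that glial caQTLs are compared with non-associated SNPs in glial regions, and likewise for every set. Otherwise glial motifs could win simply by being plentiful there.

Each motif then gets a Fisher's exact test per set, crossing caQTL status with whether the allelic score changes beyond my cutoff. I will correct across the whole grid and merge similar motifs.

My slides will show the pooled results alongside. I expect lineage-specific hits to have modest significance, and I will present them as candidates awaiting knockdown.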